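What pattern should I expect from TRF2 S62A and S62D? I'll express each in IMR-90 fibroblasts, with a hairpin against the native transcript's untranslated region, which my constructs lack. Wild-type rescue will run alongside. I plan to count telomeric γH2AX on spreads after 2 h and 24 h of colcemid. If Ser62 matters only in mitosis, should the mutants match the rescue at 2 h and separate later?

Best answer: People will ask whether the hairpin also silences your constructs, but they don't contain its target.

The weaker link is that you've borrowed a timetable from the normal system while mutating one of the parts that sets it. A weakened safeguard can fail sooner as well as more severely. When it does, a time point chosen to precede failure already includes some.

You expect agreement at 2 h because mitotic deprotection usually requires around four hours. However, some Ser62 mutants in human fibroblasts have extra metaphase foci by then, while their interphase telomeres remain protected. The likely explanation is a shortened lag, although that is inferred from fixed cells. Your lines could thus separate at the first harvest even if your hypothesis is right, and you would abandon it, thinking you had found interphase damage.

Those early spreads stand for interphase only when the lag is intact, so measure interphase separately for both alleles. In each of three biological replicates, count 45 untreated nuclei per line, plus 15 metaphases at 2 h and 30 at 24 h, using 100 ng/mL colcemid. Add control and hairpin-plus-vector lines to show that your nuclear assay detects depletion and its rescue. Subtract the wild-type rescue mean within each sample type, never across types.

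Raised nuclear counts would mean that the early foci may be partly carried over. Normal nuclear counts with raised 2 h counts would support a mitotic defect with an accelerated onset.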